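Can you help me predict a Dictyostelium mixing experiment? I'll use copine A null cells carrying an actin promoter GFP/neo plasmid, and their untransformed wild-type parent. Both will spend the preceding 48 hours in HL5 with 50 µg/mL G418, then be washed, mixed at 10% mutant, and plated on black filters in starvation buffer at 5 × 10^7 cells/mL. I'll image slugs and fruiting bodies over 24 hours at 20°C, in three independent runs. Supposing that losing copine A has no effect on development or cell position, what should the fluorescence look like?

If copine A makes no difference, you would ordinarily expect about one cell in ten to be green, scattered through the prestalk front and prespore rear of each slug, and later through both stalk and spore head.

That requires the two populations to be equally healthy when mixed. GFP itself is generally a nearly neutral label, but growth history can bias where Dictyostelium cells sort, so the drug treatment deserves a look. Giving both strains G418 appears to match their histories, yet only the mutant carries neo. The untransformed parent is sensitive, and 50 µg/mL is roughly five times a usual selection dose. After 48 hours, most parental cells will be dead, dying or badly impaired in protein synthesis. Washing won't restore them, and some may still look intact enough to be counted.

The mutant would then make up far more than 10% of the cells able to develop. If you count dying cells towards the total, the healthy cell density could be as little as a tenth of what you intend, so aggregation may be patchy or delayed. Any surviving parental cells may lag behind or sort separately because of drug injury, which could easily be mistaken for a copine A phenotype.

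Grow the parent without G418, and take the mutant off it for a day or two before mixing, checking that it stays fluorescent and that both strains are viable. Include 10% GFP-labelled wild type in unlabelled wild type to control for the label and prior selection.

With those changes, you should see the even 10% scatter. As written, expect sparse or small slugs and fruiting bodies made largely of green cells, amid nonfluorescent dead cells, or little development at all.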